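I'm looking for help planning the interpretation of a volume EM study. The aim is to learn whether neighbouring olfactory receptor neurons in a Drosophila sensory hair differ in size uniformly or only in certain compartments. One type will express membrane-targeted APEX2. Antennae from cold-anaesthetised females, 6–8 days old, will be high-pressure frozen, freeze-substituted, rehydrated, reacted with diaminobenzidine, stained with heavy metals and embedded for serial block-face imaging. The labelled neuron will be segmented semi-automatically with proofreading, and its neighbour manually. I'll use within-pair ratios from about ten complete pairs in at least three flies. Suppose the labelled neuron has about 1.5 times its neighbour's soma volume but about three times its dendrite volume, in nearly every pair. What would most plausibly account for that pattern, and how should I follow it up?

Let's start with what the method assumes. APEX2 staining was developed largely in cultured cells, where fixative and reagents get in easily and the deposit stays near the enzyme. An antenna has a cuticle that impedes fixation, but we are freezing it, and both neurons share the same processing. General shrinkage should largely cancel in our ratios.

Could the label inflate one cell? At constant length, tripling a dendrite's volume takes about 1.7 times the diameter. Even for a branch roughly 200 nm across, we would need about 70 nm extra on every side, and much more for the thick inner dendrite. Deposit spread and the different tracing methods could bias the finest branches, but errors that large throughout are unlikely with proofreading. Nor would a thin rim add half to a soma's volume. Expression itself would have to cause major growth, and gross swelling or membrane whorls should be visible.

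So we would most plausibly be seeing a real, compartment-specific difference between the neuron types. Uniform scaling predicts the same volume ratio everywhere, whereas our dendrite is enlarged twice as much as our soma, probably through greater calibre or more branching.

Next we should split inner from outer dendrite at the ciliary constriction and compare length, calibre, branch number and surface area. Extra branches would be especially telling, since deposit cannot create them. We can trace a few labelled cells manually and label the partner type instead, expecting the same neuron to remain larger. Then we can test whether the extra sensory membrane goes with stronger odour responses.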